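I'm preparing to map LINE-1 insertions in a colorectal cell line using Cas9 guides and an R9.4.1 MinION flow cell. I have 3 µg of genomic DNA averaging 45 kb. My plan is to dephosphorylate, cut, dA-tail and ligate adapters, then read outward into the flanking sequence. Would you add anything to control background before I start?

Targeted reads arise because Cas9 exposes fresh phosphorylated ends in otherwise dephosphorylated DNA. With short amplified cDNA, the many leftover 3′ hydroxyls apparently pick up adapters that crowd the pores, so they need blocking with terminal transferase and ddGTP.

Your input, however, is 45 kb genomic DNA. It carries about 3 × 3 µg ÷ 45 kb = 0.2 pmol of ends, a thirtieth of what that mass of 1.5 kb cDNA would carry. Phosphatase alone is appropriate. Go ahead as planned, with each guide's PAM side facing the flank you want to read.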